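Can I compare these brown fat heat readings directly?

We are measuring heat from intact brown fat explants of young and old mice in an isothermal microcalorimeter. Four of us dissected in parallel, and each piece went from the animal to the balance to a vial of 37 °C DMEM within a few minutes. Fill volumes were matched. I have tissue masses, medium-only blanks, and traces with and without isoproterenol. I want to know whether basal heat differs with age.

Most people would subtract the blanks and compare basal heat per gram over a common window, and that is right here.

Trouble arises when explants wait on ice. Even in mitochondrial preservation buffer, brown fat can lose half its basal output despite rewarming, yet still respond fully to isoproterenol. Waiting tissue therefore belongs in nutrient-containing DMEM at 37 °C, for up to six hours.

Your pieces reached warm vials within minutes and were never chilled. Choose a window after equilibration and before the cumulative curves flatten, and compare the ages as planned.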